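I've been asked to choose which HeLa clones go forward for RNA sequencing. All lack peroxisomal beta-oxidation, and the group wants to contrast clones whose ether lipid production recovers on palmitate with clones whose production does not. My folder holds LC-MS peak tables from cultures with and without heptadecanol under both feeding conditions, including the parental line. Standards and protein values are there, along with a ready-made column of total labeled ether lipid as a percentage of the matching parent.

The sequencing contrast will only be as good as my responder calls, and that percentage worries me. Palmitate pulls down labeled ether PC in the parent, so a clone could appear to catch up without making anything more. Meanwhile, real recovery appears in ether PE, and the clone's unchanged PC would dilute it.

I'll rebuild the table around PE(O-39:7), once I've confirmed that it is abundant and grows with labeling time. I'll divide its area by that of PE(14:0/14:0), multiply by the standard amount and divide by mg protein. Then I'll subtract the no-heptadecanol value for the same clone and feeding condition.

A responder must rise above its own unsupplemented level. To see how far it recovers, I'll set it beside the parent both with and without palmitate. PC(O-37:4), normalized to PC(14:0/14:0) and corrected likewise, gets a secondary column and cannot disqualify a clone.

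This behavior is only established for one dose and time, so I want other labeled ether PEs to support each call. If every clone recovers, I'll tell the group that we have no nonresponders to sequence.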